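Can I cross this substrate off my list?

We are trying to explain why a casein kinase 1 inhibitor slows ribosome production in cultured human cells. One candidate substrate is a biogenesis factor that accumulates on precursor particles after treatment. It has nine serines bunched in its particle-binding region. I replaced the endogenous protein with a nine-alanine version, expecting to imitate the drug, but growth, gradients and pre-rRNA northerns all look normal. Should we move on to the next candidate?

Keep the candidate until you have tested mutants lacking only some of those serines beside the one you have. Nine substitutions in a binding region may let the factor do its job and then fall away without the kinase. That would give normal readouts even if blocked release of this factor explains the drug's effect.

First, pick a core using conservation, mapped phosphosites and the three-residue spacing that casein kinase 1 favours. Change that core to alanine. Also make overlapping pairs within it, the core with one adjacent serine, the non-core serines alone, and a glutamate core. If nothing stands out, use the two halves and an overlapping central block.

Next, run them together at matched expression, with wild type, your nine-alanine line and a knockout if it survives. Score growth and gradient distribution, and follow whichever protein is most retained. A real block should stall downstream processing and may inhibit normal cells when overexpressed. Expect the glutamates to relieve it, but remember that mimics can fail. If effects are faint, add a mild mutation in a neighbouring subunit that helps push the factor off.

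Then phosphorylate the partial and nine-site proteins with purified kinase. Less labelling combined with better health points towards bypass. Compare their salt extraction from particles, and treat your existing line with the inhibitor or deplete the kinase. If the nine-alanine factor keeps leaving while wild type sticks, it has escaped kinase control. Ribosome production might still suffer through other substrates, so measure release directly.

Nobody knows how often this masking happens, and weakened binding is a likely explanation rather than a demonstrated one. Your factor may yet prove irrelevant, but one healthy nine-site mutant cannot establish that.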